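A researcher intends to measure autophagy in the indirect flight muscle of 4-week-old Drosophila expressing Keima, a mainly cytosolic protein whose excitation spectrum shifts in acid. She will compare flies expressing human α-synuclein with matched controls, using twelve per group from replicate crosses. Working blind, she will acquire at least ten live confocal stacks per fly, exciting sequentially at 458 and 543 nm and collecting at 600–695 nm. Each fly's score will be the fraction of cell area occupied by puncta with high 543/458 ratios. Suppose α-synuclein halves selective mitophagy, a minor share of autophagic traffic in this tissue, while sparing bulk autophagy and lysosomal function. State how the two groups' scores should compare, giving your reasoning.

Your prediction turns on where the Keima sits. Without mitochondrial targeting, it reports delivery of cytosol to acidic lysosomes, which mainly reflects bulk autophagy. Selective mitophagy contributes only the little cytosol enclosed alongside each mitochondrion. Even if it supplied, for illustration, 10% of the punctate area, halving it would lower the score by just 5%, probably well within the variation among twelve flies.

If the result proved misleading despite matched controls and blinding, I would look first at whether the puncta were really lysosomes. Autofluorescence, noisy ratios in dim pixels or movement between sequential scans could all create false spots. To change the comparison, however, these would have to dominate the signal or differ substantially by genotype. Keima's acid shift is large, and merely concentrating or aggregating it at neutral pH should brighten both channels without producing a high ratio. With lysosomal function preserved, I see little reason to expect a substantial bias. Collapse of the ratio with ammonium chloride would confirm the assignment if needed.

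The other possible failure is in interpretation, because none of the controls would stop someone taking an unchanged score as evidence of normal mitophagy. That would exceed what this reporter measures, although it remains suitable for her stated aim of measuring autophagy.

You should expect essentially the same scores in both groups, with at most a slight, probably undetectable decrease in the α-synuclein flies. That correctly reflects spared bulk autophagy. To see the halving of mitophagy, she would need mitochondrially targeted Keima.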